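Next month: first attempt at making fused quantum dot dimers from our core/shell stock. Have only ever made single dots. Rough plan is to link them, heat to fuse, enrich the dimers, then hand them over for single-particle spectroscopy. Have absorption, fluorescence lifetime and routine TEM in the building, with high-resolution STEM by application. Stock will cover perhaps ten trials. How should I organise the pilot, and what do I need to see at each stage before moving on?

I'd aim for one convincingly fused sample, budgeting three trials for linking, four for fusion, two for repeats and one spare. Apply for STEM now, since routine TEM rarely distinguishes fused dots from touching ones. Assuming oleate-capped CdSe/CdS, these would be my checkpoints:

- Start by recording absorption, lifetime and the sizes of 200 stock dots. Use dilute grids and count the pairs formed by drying alone, as this is your background.
- For linking, titrate a short dithiol into small aliquots at about 1 µM dots, trying 1, 10 and 100 linkers per dot. Move on at roughly 10 to 20% pairs above background with few clusters. Leftover monomers are easier to remove than trimers.
- For fusion, start near 180 °C in octadecene under nitrogen with some cadmium oleate, sampling from one to twenty hours. Go 20 °C hotter if no necks form, and back off if you get rods or ripening. Look for necked pairs that retain their lobe size and stay dispersed. A small red shift or shorter lifetime is only supporting evidence.
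- Enrich by size-selective precipitation, adding ethanol to a toluene dispersion until just cloudy. Clusters drop first, then dimers, so keep every fraction. Around 50% dimers is workable, and a density gradient is the next option.
- Before handover, you want STEM showing continuous lattice across the neck in most of 20 or so pairs, and emission bright enough for single-particle work.

If linking gives mostly clusters, switch to the Banin group's template method: anchor dots on silica spheres, mask them with more silica, attach the second dot and release. It controls pairing better, but takes longer and needs HF training and facilities.

Put unlinked dots through the same heating and hand those over too, because heat alone changes the photophysics. Ask the spectroscopists early about marked silicon nitride windows, so you can check afterwards by TEM which emitters were really dimers.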